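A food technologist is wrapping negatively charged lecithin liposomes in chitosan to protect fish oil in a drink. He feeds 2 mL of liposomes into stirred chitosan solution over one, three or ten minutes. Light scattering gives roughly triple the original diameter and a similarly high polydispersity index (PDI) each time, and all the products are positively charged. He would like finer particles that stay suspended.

**1. Can he conclude that feeding speed is irrelevant?**

No, because every feed may be slow enough to produce the same clumping. Vesicles that arrive early turn positive in chitosan and probably capture negative latecomers, even with polymer to spare. The final positive charge shows only that chitosan adsorbed.

**2. Which experiment would settle the matter?**

He should deliver the 2 mL in eight seconds (250 µL/s), and also in one quick shot, into vigorously stirred excess chitosan. Vesicles that switch sign together should repel each other. He should replicate both alongside a slow feed, keep whichever reliably gives the lowest size and PDI relative to bare liposomes, and inspect it by electron microscopy. The benefit is untested for chitosan, so this comparison must decide.

**3. If clumps remain, should he simply add more chitosan?**

No, he should try both weaker and stronger solutions with everything else fixed. Too little permits aggregation, while more can raise size or PDI, at least with slow feeding. Harder stirring and diluting the liposomes are also worth trying.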